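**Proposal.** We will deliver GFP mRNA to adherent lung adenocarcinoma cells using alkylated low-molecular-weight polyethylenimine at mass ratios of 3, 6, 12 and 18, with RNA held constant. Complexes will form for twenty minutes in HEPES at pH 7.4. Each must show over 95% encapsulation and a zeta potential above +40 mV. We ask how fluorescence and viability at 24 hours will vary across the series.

**Review.** The series extends down to mixtures with little spare carrier, yet its acceptance tests describe only loading and charge. Particles can be fully loaded and strongly charged and still stick together. Because settling speed rises with the square of diameter, large clusters probably reach the bottom of a well sooner and expose the cells there to more material.

The applicants should therefore not count on viability declining steadily as polymer increases. If ratio 3 or 6 aggregates, it could be both the most fluorescent and the least viable condition. They might then mistake a larger delivered dose for a better formulation, or reject higher ratios untried as too harsh.

Aggregated complexes of this kind can meet both stated criteria. I request diameters at every ratio after the twenty minutes, ideally also in culture medium, before any viability prediction is made. Any micron-sized preparation should be repeated at pH 5.4 with polymer and RNA unchanged, together with buffer-only and polymer-only controls. A fall in size accompanied by better viability would support a role for aggregation. The threshold must be found for this polymer, as the existing evidence is narrow.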